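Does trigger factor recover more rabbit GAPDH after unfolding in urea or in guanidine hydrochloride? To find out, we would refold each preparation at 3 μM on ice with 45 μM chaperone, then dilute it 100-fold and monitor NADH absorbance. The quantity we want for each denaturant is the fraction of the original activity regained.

With ample substrate, slope equals kT(t), where T(t) is the active tetramer concentration and k is a constant. An equal amount of native enzyme gives kT₀. Trigger factor holds largely folded monomers, delaying assembly more at higher concentrations, so T(t) starts low and initial slopes understate recovery. When T(t) levels off, the trace is straight and steepest. Hence yield = T/T₀ = steepest linear slope / native slope.

Carried-over chaperone might depress that slope, so assay a lagging low-chaperone reaction with and without topping up to 0.45 μM. If the final slope drops, report lower bounds. Otherwise, compare the denaturants by this ratio.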